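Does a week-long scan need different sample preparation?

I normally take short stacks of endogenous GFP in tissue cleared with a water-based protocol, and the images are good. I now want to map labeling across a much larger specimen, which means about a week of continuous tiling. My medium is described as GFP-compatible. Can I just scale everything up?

Even in compatible media, GFP bleaches and fades with time at room temperature, making late tiles look less labeled. Supplement your matching solution, mounting gel and imaging bath with EDTP (Quadrol, not EDTA) at 1% by weight. Equilibrate before scanning and recheck the refractive index. Expect a somewhat brighter signal that declines more slowly, though you still need low exposure. The evidence for week-long runs is mainly qualitative, so rehearse with treated and untreated slices in your own medium, and rescan your opening tile when the real run ends.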